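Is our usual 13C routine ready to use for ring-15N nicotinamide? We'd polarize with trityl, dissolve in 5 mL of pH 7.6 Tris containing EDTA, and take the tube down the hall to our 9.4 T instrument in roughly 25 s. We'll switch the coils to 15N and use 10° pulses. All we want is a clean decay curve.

Best answer: People will warn you about trace metals, but your EDTA takes care of those.

What's new is that you're carrying a bare ring nitrogen through near-zero field. That sort of nucleus can relax within a few seconds, even at a pH where it's scarcely protonated. Proton exchange is the leading guess. Your hallway could amount to ten lifetimes, so you may see only noise and wrongly blame the coils.

Change the solvent first. Ring-15N nicotinamide gets through in plain water at pH 12–13, with no protective additive or carrying magnet. Go all the way, because the lifetime keeps climbing many units above the pKa. Skip D2O, which doesn't fix neutral transfer and can lower T1 and polarization in base.

Use 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13, and don't neutralize. Success varies from lab to lab, so make your first shot a test, checking for pH 12–13 and a peak near 300 ppm.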